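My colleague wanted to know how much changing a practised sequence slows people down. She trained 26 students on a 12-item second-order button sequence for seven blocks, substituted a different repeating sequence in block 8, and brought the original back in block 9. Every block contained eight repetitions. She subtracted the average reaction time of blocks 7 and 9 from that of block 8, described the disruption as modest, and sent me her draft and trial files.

The word "modest" is premature, because this subtraction is probably squeezed from both ends. Students can begin adapting within two or three repetitions, lowering block 8's average, while settling back into the original raises block 9's.

She should fix trials 3 to 26 as the early window, skipping the unpredictable first pair, and then plot median correct reaction times repetition by repetition across all three blocks. Her headline figure should be each student's early block 8 median minus their median over block 7's closing repetitions. If breaks affect how blocks begin, block 7's matching early window is the better baseline.

Adaptation deserves its own figure: the early-minus-late difference in block 8, using 24 trials at each end, less the same difference in block 7. Recovery belongs in a third, and block 9's first three repetitions should stay out of any baseline.

The windows have not been validated for button presses, so she should also report the whole-block cost against a comparable baseline to show how much pooling loses. A flat block 8 would favour that steadier score.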